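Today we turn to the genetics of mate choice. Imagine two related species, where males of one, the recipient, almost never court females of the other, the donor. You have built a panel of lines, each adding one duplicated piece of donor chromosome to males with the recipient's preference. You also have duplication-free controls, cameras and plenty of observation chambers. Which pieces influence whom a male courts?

You might offer donor females, but every line could score zero. Rejection probably rests on several cues, and one piece may shift preference without overriding them all. So offer F1 hybrid females, after checking that they carry the donor cue and are sometimes courted, though disfavored. Give half of each line's males F1 females and half recipient females. Subtract the fraction courting recipients from the fraction courting F1s, and look for lines with positive differences. Why compare within lines? Duplication carriers can court much less overall, so against duplication-free controls, mere sluggishness resembles altered preference.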